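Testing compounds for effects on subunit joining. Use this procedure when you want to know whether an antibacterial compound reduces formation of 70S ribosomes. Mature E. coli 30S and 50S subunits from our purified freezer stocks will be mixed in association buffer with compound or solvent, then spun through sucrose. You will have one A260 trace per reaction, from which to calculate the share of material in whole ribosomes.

1. Note the starting material, because it determines how peaks can be read. In drug-treated cultures, even an antibiotic aimed at the cell wall can add a particle where precursors sediment, as vancomycin does on limited evidence from cold-grown E. coli. These reactions contain only finished subunits. With no cells and no ribosome synthesis, they need no cell-wall control or precursor analysis.

2. Give every reaction the same subunit amounts, magnesium concentration, solvent content and incubation. Differences in these can change association independently of the compound.

3. Spin each subunit stock alone in the same run as the reactions. These tubes mark the 30S and 50S positions, and the solvent reaction marks 70S.

4. Assign peaks by alignment with those markers. Position is sufficient because you know which particles went into the tube.

5. Subtract the baseline and divide the 70S area by the summed 30S, 50S and 70S areas, which allows for small loading differences. Report a reproducible drop relative to solvent as reduced 70S formation.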